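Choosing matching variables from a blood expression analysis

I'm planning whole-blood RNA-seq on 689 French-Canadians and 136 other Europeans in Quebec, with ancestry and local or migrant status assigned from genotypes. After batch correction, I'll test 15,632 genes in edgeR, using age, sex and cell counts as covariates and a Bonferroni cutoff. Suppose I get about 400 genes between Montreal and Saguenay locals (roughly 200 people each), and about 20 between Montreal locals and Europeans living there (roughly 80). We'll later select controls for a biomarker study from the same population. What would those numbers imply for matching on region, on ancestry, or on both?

Let's put both comparisons on the same footing. With 200 against 200, our Bonferroni cutoff needs a difference of roughly 0.47 standard deviations, while 200 against 80 needs roughly 0.62. Could that alone turn 400 genes into 20? Assuming a bell-shaped spread of effects, we would expect the regional signal to yield roughly 100 genes at the smaller size. Power therefore exaggerates the twentyfold gap but probably doesn't erase it. Subsampling Saguenay to 80 would check this.

Next we follow the tubes. Stabiliser, storage, extraction and any globin depletion can all alter transcript recovery, and batch correction can't separate those effects from region if they coincide. Shared processing would make them unlikely to explain the gap, and matching on collection region would help absorb any local handling differences anyway.

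Finally, our two local groups differ in founder ancestry as well as residence. However, the weak ancestry signal within Montreal argues against genetics explaining most of the 400, and migrants let us check.

We should match on region first and adjust for ancestry using genotype principal components. The 20 genes show that ancestry has some effect, so we would match on both if a candidate biomarker is among them or is under strong genetic control.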